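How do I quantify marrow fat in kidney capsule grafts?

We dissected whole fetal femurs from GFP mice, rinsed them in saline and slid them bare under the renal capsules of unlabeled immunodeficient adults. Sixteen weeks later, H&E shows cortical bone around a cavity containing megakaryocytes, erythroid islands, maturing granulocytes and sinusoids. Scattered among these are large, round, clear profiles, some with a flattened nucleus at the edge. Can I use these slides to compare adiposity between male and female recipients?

Yes, ordinary histomorphometry will do. Clear profiles become ambiguous when cells are delivered in Matrigel or a similar carrier, because remnants can pass for fat for weeks. Such grafts need perilipin and a frozen-section lipid stain before the holes are named. Your femurs went in bare after a saline rinse, so there is no gel to leave behind. The megakaryocytes, erythroid islands and sinusoids also already distinguish the surrounding tissue from an inflammatory infiltrate. Read the profiles as adipocytes whose lipid was extracted during embedding.

1. Code the slides so that the scorer does not know the recipient's sex. Choose several longitudinal levels per graft, spaced widely enough to avoid measuring the same cells twice.

2. Define the same anatomical region in every femur, since fat is unevenly distributed along a bone. Image it at a fixed, calibrated magnification.

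3. Outline the marrow space, leaving out bone, cartilage, kidney and folds.

4. Mark the smooth, round or oval, thin-walled clear profiles. Reject ragged tears and vessels with an endothelial lining or red cells. Do not demand a nucleus in each adipocyte, because the section often misses it. If you automate this, inspect the outlines and separate touching cells.

5. Divide total adipocyte area by marrow space area, including the adipocytes, and multiply by 100. Also report cells per square millimeter and mean profile area, which help distinguish more cells from bigger ones.

6. Average the levels and grafts within each mouse, then compare sexes with the recipient as the experimental unit. Show individual values and a confidence interval for the difference.

That answers your question about how fatty the grafts are. You would need GFP co-staining only if you went on to claim that the adipocytes descend from the donor.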